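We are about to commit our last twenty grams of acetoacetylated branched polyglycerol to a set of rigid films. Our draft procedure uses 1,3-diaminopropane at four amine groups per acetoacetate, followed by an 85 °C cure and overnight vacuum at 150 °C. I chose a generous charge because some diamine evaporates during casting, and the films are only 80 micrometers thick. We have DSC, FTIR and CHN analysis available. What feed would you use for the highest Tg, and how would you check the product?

Use about 1.0–1.2 amine groups per acetoacetate, and confirm the optimum on small portions first. That corresponds to 0.5–0.6 mol of diamine per mole of acetoacetate. Cover the molds early in the cure to limit evaporation. If you need a forgiving excess, switch to a longer diamine, accepting that a flexible one may level off at a lower Tg.

Your draft relies on singly attached diamines becoming crosslinks during stripping. With diaminopropane, the loose end can apparently attack its own enamine instead. Ring size is the spacer length plus three, so this produces a favorable six-membered aminal. It takes up a reactive site without bridging chains, and neither thin films nor vacuum at 150 °C can be counted on to undo it. A feed of four is likely well past the Tg maximum.

1. Cast small films at 1.0, 1.2, 1.4, 1.8 and 2.5, with one at four for comparison. Include a long ether diamine series, whose Tg should flatten out.
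2. Run FTIR on both sides of the vacuum step. Successful condensation trades the 1739 and 1714 cm⁻¹ bands for ones near 1649 and 1597 cm⁻¹. Suspect aminal if 1739 comes back alongside 1238 cm⁻¹. Leftover acetoacetate would also retain 1714.
3. Record both the midpoint and breadth of each DSC transition, since these can be very wide.
4. Rank crosslinking by solvent swelling or rubbery modulus. CHN can return about one amine per site even for a film with depressed Tg.
5. If reprocessing matters, borrow a fast scanning calorimeter. After cooling at 0.005–0.1 K/s, heat at 50–1000 K/s and seek an exchange endotherm beyond Tg. Each event's temperature T at heating rate β gives Ea through the slope, −Ea/R, of ln(β/T²) versus 1/T.

Scale up whichever feed combines high Tg with low swelling. The aminal assignment is likely but unproven, and the best ratio is only approximately known.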